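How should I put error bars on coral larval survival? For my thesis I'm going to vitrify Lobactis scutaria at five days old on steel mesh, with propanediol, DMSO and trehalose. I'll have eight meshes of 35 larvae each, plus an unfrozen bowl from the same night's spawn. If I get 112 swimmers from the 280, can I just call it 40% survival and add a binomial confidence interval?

A binomial interval assumes that each larva contributes either zero or one, and your count can't guarantee that. After this treatment, Lobactis swimmers appear normal yet have just a third to a half of their ordinary volume. The likeliest reason is that larvae crack into pieces that each swim, so your 112 might come from fewer than 112 larvae. They could also be shrunken individuals. Vitrifying some singly and finding multiple swimmers in one recovery well would show splitting.

For the main experiment, count at 24 hours, keeping only normally shaped bodies with directional movement. Those will include the small ones, so photograph them and same-age larvae from your unfrozen bowl with a stage micrometer (shallow well, flat meniscus). Fit ellipses and get each volume from (4/3)πb²c, b being half the major axis and c half the minor. Compare histograms and medians, without rescaling your count by the ratio.

In the thesis, write "0.40 swimmers recovered per larva loaded", show the spread among your eight meshes, and state the swimmers' volume relative to controls.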